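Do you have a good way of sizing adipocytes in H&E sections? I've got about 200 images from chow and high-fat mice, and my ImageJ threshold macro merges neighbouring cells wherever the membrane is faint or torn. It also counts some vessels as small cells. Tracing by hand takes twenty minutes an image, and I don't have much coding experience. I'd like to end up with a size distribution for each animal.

Try Adiposoft, a free Fiji plugin that processes whole folders without coding. If it still merges cells, switch to Cellpose, which handles faint membranes better and has a graphical interface.

1. Enter your microns per pixel and tune on five images from each diet.
2. Exclude edge cells and objects below roughly 200 to 300 µm², checking that small chow adipocytes survive.
3. Freeze the settings and run everything.
4. Review the overlays blind to diet, deleting remaining vessels and torn cells, and compare a few with your hand tracings.
5. Pool at least 300 to 500 cells per mouse, then use an Excel pivot table to get percentages in 500 µm² bins.

Compare diets with each mouse as one replicate, for example using its median area.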